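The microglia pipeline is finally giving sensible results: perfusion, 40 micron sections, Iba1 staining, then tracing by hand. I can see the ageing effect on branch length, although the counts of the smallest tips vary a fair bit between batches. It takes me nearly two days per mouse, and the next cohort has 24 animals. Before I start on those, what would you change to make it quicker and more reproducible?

I'd replace the hand tracing with automated 3D analysis and make branch length your main outcome. At two days per mouse you're facing nearly 48 working days, and your existing tracings are an ideal validation set.

In Fiji, write one macro that subtracts background, smooths lightly, thresholds by a fixed rule, and runs Skeletonize and Analyze Skeleton. Total process length divided by soma count saves you separating touching cells. If you need individual arbors, use 3DMorph, or Imaris if your facility has it. Test on 20 to 30 traced cells spanning ages and batches, check that the error is similar in young and old tissue, and confirm the ageing effect before locking the settings. If segmentation struggles, try ilastik, or fall back on semi-automated tracing in SNT.

The smallest tips are sensitive to fixation, staining and resolution, and Iba1 shows the finest filopodia poorly. Prune terminal twigs below a set length, around 1 to 2 µm, and treat tip counts as secondary. If those tips become the question, try P2Y12 as a membrane label, bearing in mind that it can fall with age and activation.

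Keep the anaesthetic and time to perfusion constant, with a brief PBS flush, fresh 4% PFA and the same postfix, such as overnight at 4°C. Store sections in cryoprotectant, then stain free-floating with one antibody lot, balancing ages across batches. Include a section from one reference brain in every run, since variation there points to staining or imaging rather than perfusion.

Use identical confocal settings, around 0.2 µm pixels and 0.5 µm steps, and check that staining reaches the middle of the section. Old brains contain lipofuscin that software can mistake for signal, so a far-red secondary helps.

Finally, cap the sampling at about three matched sections and 15 to 20 cells per region per mouse, chosen blind by a fixed rule. The mouse is your replicate, so more cells add little.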